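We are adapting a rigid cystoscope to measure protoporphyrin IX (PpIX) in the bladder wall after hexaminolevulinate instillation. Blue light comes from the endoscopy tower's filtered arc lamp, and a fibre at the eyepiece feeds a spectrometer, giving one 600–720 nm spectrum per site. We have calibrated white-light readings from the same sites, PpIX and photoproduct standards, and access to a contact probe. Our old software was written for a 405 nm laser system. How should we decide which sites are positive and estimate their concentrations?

Your move from a laser to a filtered arc lamp changes what the background can do. With a laser, a decreasing autofluorescence baseline may be adequate. A lamp also produces red light, some of which gets through the filter and returns from the wet mucosa. It can outweigh autofluorescence and turn the baseline upward at some sites, even after instrument corrections. Search the old code for any rule that makes the background decrease, and remove it. Such a rule broadens error bars and is likely to suppress weak PpIX.

First, apply dark and response corrections, then solve F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60 at each site. Bound the PpIX and photoproduct weights, a and cₖ, below at zero. Give b₀ and b₁ the whole real range.

Second, run blank phantoms, normal mucosa and deliberate glints through that fit. Keep the line unless the residuals share a shape, in which case include curvature or your lamp's measured leakage. Add synthetic PpIX to those blanks to learn what the old rule would have cost, since that bias is predicted rather than documented.

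Third, form s²(AᵀA)⁻¹, where A holds the model columns and s² is the residual variance. The 99.99% half-width h is about 3.9 standard errors of a. Call a site positive when a > h. For display, weight it by max(0, 1 − h/a), or zero if a is zero. This accommodates bloody sites, where the smallest detectable concentration is much higher.

Fourth, compute a/(Rx·Rm^p) from reflectance at 465–485 nm (Rx) and 625–645 nm (Rm). Calibrate the exponent, correction limits and concentration scale through your own scope, using phantoms with bladder-like absorption and scattering. Treat values below about 1% blood as doubtful.

Last, confirm agreement with the contact probe, and find the lowest dilution giving contrast-to-noise above three against matched blanks. The supporting experience is slim and comes from microscopy, and a positive site is not a histological diagnosis.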